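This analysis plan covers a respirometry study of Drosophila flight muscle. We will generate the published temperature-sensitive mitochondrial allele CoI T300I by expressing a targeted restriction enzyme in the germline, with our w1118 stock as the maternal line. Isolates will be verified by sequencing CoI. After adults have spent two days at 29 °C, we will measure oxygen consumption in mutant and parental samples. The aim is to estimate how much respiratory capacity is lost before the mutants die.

Each oxygen reading arises from an entire maternally inherited mitochondrial genome, including variants that are harmless alone. T300I is temperature-lethal when CoIII residue 109 is leucine. Proline, found in most stocks and in the w1118 tested, rescues it. Our proposed donor would probably yield healthy mutants, and sequencing CoI would give no warning. We therefore amend the plan.

Before making crosses, we will sequence the mitochondrial coding region of our candidate cultures, including germline drivers, and compare it with the original mutant's. We will choose the closest match that is homoplasmic for leucine 109. That lineage will supply the females throughout, and males will bring in transgenes.

Lines will enter the primary analysis only after both sites are confirmed as homoplasmic. The primary contrast will be mutant against donor, both backcrossed to one nuclear background. Any proline lines will be analysed separately as suppressed comparisons, because pooling them would dilute the effect.

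We will fix sample sizes after a pilot. If adults outlive five days at 29 °C, we will recheck CoIII first.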